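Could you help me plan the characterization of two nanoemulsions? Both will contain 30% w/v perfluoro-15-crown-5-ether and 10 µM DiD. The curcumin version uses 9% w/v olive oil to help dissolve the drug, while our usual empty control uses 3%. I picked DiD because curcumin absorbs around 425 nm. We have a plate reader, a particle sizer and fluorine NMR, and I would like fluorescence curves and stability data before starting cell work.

Please add DiR as your leading candidate. At equal oil content, expect curcumin to pull the DiD curve below the control's, while DiR should barely move. Your wavelength gap protects against direct absorption and resonance energy transfer, but drug and dye still occupy the same cramped oil layer. Why such similar dyes respond differently is unresolved, and the evidence is slim, so measure the effect as follows.

1. Remake the control with 9% oil and the same cosolvent and processing as the loaded version. Going from 3 to 9% brightens DiD, which could hide the dimming in your present design. Prepare a matched pair for each dye, in independent batches.

2. Resuspend every sample and plate it in triplicate, neat and serially diluted twofold in water to 1:16. Keep the gain fixed for each dye, using 644/665 nm for DiD and 750/780 nm for DiR.

3. Work out R = (loaded − blank)/(drug-free − blank) for every dilution. Do not take good linearity as a pass, because water spreads the droplets apart while their contents stay together.

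4. Adopt the dye whose R is indistinguishable from 1 given your batch variation. If neither qualifies, or you must keep DiD, build a calibration for each formulation. Otherwise your cells may appear to take up less of the loaded emulsion simply because it is dimmer.

5. Keep aliquots at 37 °C for 72 hours and read them alongside refrigerated ones on the same day. Percent loss is 100 × (1 − warmed/refrigerated). Expect some fading with either dye. Medium-chain triglyceride in place of olive oil can lessen DiR's loss, though it will not abolish it.

6. Sample the top layer for droplet size and fluorine NMR signal before and after resuspending, to reveal settling.

If you change the oil or any other ingredient, run the pairs again. Bear in mind that agreement in water does not guarantee agreement inside cells.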